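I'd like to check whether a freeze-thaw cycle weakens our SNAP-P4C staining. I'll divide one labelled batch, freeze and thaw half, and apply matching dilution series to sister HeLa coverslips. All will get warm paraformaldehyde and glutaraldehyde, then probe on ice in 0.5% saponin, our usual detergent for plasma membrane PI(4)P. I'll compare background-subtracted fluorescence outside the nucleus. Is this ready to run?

Unequal dye labelling would normally be the first concern, but both halves come from one batch.

You do associate the detergent with a particular compartment, and such associations can fail when the detection reagent changes. Saponin favours the plasma membrane with antibodies, whereas this probe also shows Golgi and endosomes under your conditions. That misleads anyone who assigns the total signal to the surface.

Your conclusion, though, assigns it to no compartment. You are asking only whether two portions of one probe stain equivalent cells equally brightly. The internal pools will contribute on both sides, and binding there is just as relevant to whether the probe survives freezing. Run it as written, at constant imaging settings, and compare the two dilution curves.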